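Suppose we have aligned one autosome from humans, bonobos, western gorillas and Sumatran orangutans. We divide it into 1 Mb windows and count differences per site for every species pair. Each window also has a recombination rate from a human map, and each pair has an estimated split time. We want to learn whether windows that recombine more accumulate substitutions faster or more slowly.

Two sequences differ through variation in their ancestral population, π, plus substitutions at rate k along two branches of length T. Thus d ≈ π + 2Tk. Assuming a conserved recombination rate r,

Cov(d, r) ≈ Cov(π, r) + 2T·Cov(k, r).

If the ancestral term is similar across pairs, covariance plotted against T has slope 2·Cov(k, r).

Now let a fraction p of windows lie at the ends, whose means exceed the interior's by Δk and Δr. Then

Cov(k, r) = (1 − p)·Cov_interior + p·Cov_ends + p(1 − p)·Δk·Δr.

The last term is the danger. Ends recombine so heavily that a substitution excess of a few percent can outweigh a negative interior term. Removing them can therefore reverse the slope.

So compute covariances for the middle half and the full chromosome, vary the cutoff, and report both slopes. Interior values that are negative and fall with T imply slower substitution at higher recombination. More efficient purifying selection would explain this, although mutation rate variation could too. The algebra only permits a reversal, and empirical support is mixed, so test each chromosome.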